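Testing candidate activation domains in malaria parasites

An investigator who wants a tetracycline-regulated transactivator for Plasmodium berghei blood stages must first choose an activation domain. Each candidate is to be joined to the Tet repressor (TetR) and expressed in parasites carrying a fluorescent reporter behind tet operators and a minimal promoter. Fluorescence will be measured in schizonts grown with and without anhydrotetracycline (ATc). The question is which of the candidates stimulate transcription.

The signal in such an assay arises while the fusion occupies the operators, and it falls when ATc releases the protein. TetR and the domain leave together, so the fall cannot be assigned to either part. This matters in P. berghei schizonts, where TetR with no domain can give about as much fluorescence as a repressible fusion. That baseline is not operator-independent promoter leak. It is probably driven by operator-bound TetR itself. Some fusions do rise above it, but their response to ATc does not distinguish them from those that do not.

The proper reference is therefore a matched TetR-only line. Integrate every cassette as a single copy at one locus, keep the driving promoter and reporter identical, and clone by limiting dilution. Run wild-type, no-operator and constitutive reporter controls alongside. Across three independent experiments, compare each untreated fusion's mean schizont fluorescence with that of untreated TetR alone.

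A fusion that ties leaves its domain unproven, since an active protein could simply be scarcer. Select for the transactivator a domain that significantly exceeds the TetR-only line.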